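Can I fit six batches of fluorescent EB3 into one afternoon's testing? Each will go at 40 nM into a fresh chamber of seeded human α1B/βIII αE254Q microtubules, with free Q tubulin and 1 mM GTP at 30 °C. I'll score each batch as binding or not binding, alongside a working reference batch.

Best answer: Carryover would be the common objection, but fresh chambers remove it. You are also using a polymer mutated in every subunit, an arrangement that probably magnifies small flaws. That matters when its dimensions or kinetics are taken as native. Pure Q grows too fast, curves and is under-expanded, which is why faithful cap mimics use about 20% Q with 80% αE254N, tuned to wild-type speed.

Your scoring, however, needs only a filament that persists and binds active EB3. Pure Q of these isotypes resists catastrophe and decorates uniformly under just these conditions, so you won't have to catch transient comets or hunt for bright segments.

One afternoon is reasonable. Prepare seven chambers, image a few fields in each at fixed settings, and use pure αE254Q as planned.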